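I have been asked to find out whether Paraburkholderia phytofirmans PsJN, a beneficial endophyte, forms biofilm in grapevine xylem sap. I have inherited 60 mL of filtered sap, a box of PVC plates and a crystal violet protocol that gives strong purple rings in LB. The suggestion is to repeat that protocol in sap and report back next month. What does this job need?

My first instinct is to compensate for poor nutrition with more cells or time. But that treats growth as the only limitation. Vessel walls are rich in cellulose, and cells in sap may barely attach to PVC, giving me a false negative. I should test the surface first.

I'll anchor carboxymethyl cellulose (CMC) with dopamine. That means dissolving CMC at 10 mg/mL in 0.1 M MES, pH 5.5, adding one-third volume of ethanol, activating with one equivalent of DMTMM for 15 minutes, and stirring with 0.7 equivalents of dopamine hydrochloride for a day in darkness. After dialysis and freeze-drying, I'll coat glass overnight at 37°C with 0, 5, 10 and 20 mg/mL, adding 20 µL of 1 M NaOH per mL, then rinse.

Each surface gets sap and LB cultures, growth readings and cell-free blanks, since CMC may bind dye. After 24 hours I'll stain and image coverage.

Coating could raise coverage severalfold, but it is untested for PsJN and on PVC, so I'll let my glass comparison decide.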